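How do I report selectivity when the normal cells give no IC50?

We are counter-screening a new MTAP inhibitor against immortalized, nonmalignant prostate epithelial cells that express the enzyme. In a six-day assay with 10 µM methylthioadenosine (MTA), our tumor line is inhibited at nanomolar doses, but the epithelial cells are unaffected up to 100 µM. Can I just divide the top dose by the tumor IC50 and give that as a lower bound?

Best answer: That number would describe day 6 only, and your apparent selectivity could vanish a week later. With MTAP inhibitors, a slow line's IC50 can drop a thousandfold or more, reaching the nanomolar range around day 12. Temporary protection through increased MTAP is one possible reason. Your tumor line may simply react sooner.

Before calling the epithelial cells spared, take both lines through at least 12 days. Titrate from around 1 nM to your top dose in 0, 10 and 20 µM MTA, since the higher supplement can expose sensitivity that the lower one misses. Supply fresh medium and compounds at 48-hour intervals. At four-day intervals, count viable cells and expand the cultures to prevent crowding. Account for anything discarded, normalize to the corresponding MTA-only culture, and locate the 50% point.

Calculate selectivity at a stated, matching day and MTA concentration. There is little to go on for timing in nonmalignant cells, so keep going if either IC50 is still moving down. If the epithelial curve never bends, report your lower bound.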